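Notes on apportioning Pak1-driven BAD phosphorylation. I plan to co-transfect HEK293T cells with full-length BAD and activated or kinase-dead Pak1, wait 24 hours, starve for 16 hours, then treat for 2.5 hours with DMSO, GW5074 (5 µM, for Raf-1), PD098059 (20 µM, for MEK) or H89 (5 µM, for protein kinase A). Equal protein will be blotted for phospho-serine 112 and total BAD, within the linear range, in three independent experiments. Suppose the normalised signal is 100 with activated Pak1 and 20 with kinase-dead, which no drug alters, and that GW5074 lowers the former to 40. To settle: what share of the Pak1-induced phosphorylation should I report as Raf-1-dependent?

The kinase-dead signal is background, so Pak1 induces 100 − 20 = 80 units. GW5074 leaves 40 − 20 = 20 of those, having removed 60. Could the drug simply be suppressing BAD phosphorylation generally, or lowering BAD abundance? The unchanged kinase-dead signal argues against the first, and normalising to total BAD covers the second. The PD098059 and H89 arms help identify the route, but their effects should not be added to this one, since the pathways can overlap. The share is therefore 60/80, which I will calculate within each experiment to give its spread. I will report that about 75% of Pak1-induced serine 112 phosphorylation is Raf-1-dependent, as judged by GW5074 sensitivity.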